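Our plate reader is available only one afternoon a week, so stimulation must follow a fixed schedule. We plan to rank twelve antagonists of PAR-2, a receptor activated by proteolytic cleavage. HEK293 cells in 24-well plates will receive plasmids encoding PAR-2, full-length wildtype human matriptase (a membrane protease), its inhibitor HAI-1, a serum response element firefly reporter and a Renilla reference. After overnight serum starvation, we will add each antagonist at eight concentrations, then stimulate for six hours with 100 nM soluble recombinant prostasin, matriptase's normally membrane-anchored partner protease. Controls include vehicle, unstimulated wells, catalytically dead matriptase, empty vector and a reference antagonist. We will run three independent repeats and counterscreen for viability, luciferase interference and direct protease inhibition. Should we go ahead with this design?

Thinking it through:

The hours before stimulation matter here, because wildtype matriptase can activate itself and PAR-2 cleavage is irreversible. Even modest activity overnight could raise the reporter baseline and desensitize the receptor, leaving prostasin little to add. However, you are coexpressing HAI-1, which restrains matriptase and supports its delivery to the surface. Some activity will escape, but cells keep replacing receptor, and firefly luciferase turns over within hours, so a small leak should give a steady background. Your unstimulated and catalytically dead matriptase wells will show its size.

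HAI-1 also inhibits prostasin, so could it swallow your stimulus? Assuming half a milliliter per well, 100 nM is 50 picomoles, or about thirty trillion molecules. Even 300,000 cells carrying a million inhibitors each would neutralize only one percent of that. Soluble prostasin loses the local concentration that its anchor provides, but this excess and six hours of exposure favor a usable response.

That long exposure does give cleaved receptors time to signal whenever an antagonist dissociates, and the tethered ligand competes strongly. Because the reporter amplifies signaling, blocking most receptors may suppress rather less of the light. Your potencies may therefore look weaker than binding affinities would suggest. Still, all twelve compounds face the same challenge, and eight concentrations with a reference antagonist should rank how well they block protease-driven signaling.

A compound could also lower the signal without touching PAR-2, since the serum response element integrates several pathways and the stimulus depends on proteases. Starvation reduces unrelated input, the dead matriptase and empty-vector wells reveal responses that bypass the intended route, and Renilla and your counterscreens cover the likeliest impostors, namely toxicity, luciferase interference and protease inhibition.

I would go ahead with this design on your weekly schedule. I am reasonably sure that it will give you a meaningful functional ranking, and the controls you have already chosen address the plausible ways it could mislead you.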